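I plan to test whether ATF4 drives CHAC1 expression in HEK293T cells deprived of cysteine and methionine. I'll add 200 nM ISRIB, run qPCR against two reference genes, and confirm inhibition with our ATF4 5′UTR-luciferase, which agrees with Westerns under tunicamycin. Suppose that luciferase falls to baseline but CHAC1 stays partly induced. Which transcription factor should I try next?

Moving to another factor assumes that you've removed the first, and your evidence would be a surrogate whose credentials come from a different stress. When conditions change, a surrogate can go quiet while the thing it represents carries on, because the two aren't made and lost in identical ways.

For you, that means dark wells could still contain enough ATF4 to drive CHAC1, and you might spend months hunting a second regulator that isn't needed.

Try ATF4 again, this time by Western. Under cysteine/methionine starvation, ISRIB can block the reporter entirely and the endogenous protein only partly, despite their agreement under tunicamycin. Weak reporter induction probably contributes, though the cause isn't established. Harvest fed, starved and tunicamycin-treated cells, with and without ISRIB, taking protein, luciferase and RNA at one time point. Expect the starved, treated band to lie between the fed and starved ones. If the tunicamycin response is blocked, your compound is working. Next, titrate ISRIB to see whether the band reaches a plateau, and measure ATF4 mRNA and protein decay to investigate what sustains it. Keep ATF4 as a candidate for as long as that band stays above the fed level.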